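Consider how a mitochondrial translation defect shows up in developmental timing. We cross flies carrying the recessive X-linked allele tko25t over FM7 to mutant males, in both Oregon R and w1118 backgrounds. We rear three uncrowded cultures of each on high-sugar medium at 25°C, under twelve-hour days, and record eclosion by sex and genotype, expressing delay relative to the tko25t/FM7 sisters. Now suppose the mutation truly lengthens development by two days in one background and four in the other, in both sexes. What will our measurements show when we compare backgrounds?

We expect mutants to eclose about two days after their heterozygous sisters in one background and about four days after them in the other. Those sisters are not wild type, however, and we might wonder whether their balancer, single mutant allele or sex shifts our baseline. To erase the contrast, such effects would have to slow the controls by about two days more in one background than in the other. Because tko25t is recessive, one copy should contribute little, and any cost of a single FM7 in uncrowded cultures should be small and largely shared by both crosses. Females typically eclose some hours before males, which slightly enlarges the apparent male delay, but does so in both backgrounds. Our homozygous mutant daughters also give us a comparison within one sex and one vial.

We will therefore measure delays close to two and four days, perhaps a fraction of a day longer in males, and the roughly two-day difference between backgrounds will appear in both sexes.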